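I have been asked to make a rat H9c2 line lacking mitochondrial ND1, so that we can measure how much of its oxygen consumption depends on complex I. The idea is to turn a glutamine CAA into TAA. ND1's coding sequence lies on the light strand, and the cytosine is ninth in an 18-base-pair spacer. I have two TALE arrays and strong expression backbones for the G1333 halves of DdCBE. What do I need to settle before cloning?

First I need the strand. A glutamine-to-stop change edits the coding strand, so my cytosine is on the light strand. In mouse 3T3 cells, a central cytosine edits better when G1333-C rides on the TALE bound to the other strand, perhaps owing to how the reassembled enzyme faces the helix. If I assigned the halves at random, I could end up discarding a good site.

I also need to limit expression. Two strong plasmids raise editing across the 3T3 mitochondrial genome to between several and about fifteen times background, and more active pairs tend to be worse. Such edits could affect respiration without showing in an ND1 amplicon. Rat cardiac cells may not behave identically, so I will build both comparisons into the work.

1. I will put G1333-C on the heavy-strand TALE and G1333-N on the light-strand TALE, and clone the reverse as well.
2. I will transfect each pair, sequence the target after a week and keep the better one.
3. I will join its monomers with T2A and place the 3′K19 hammerhead ribozyme between the stop codon and polyadenylation signal. In transiently transfected 3T3 cells, either change gives about 1.5 times background or less, and both together give background. I should budget for a two- to threefold loss at the target.
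4. I will sequence the whole mitochondrial genome from untreated cells and from cells given the standard or reduced-expression editor. I will adopt the latter if both the mean and the worst off-target site fall, since an average can hide one bad position.
5. If ND1 editing is too low, I will express a T2A-linked version stably for four weeks or more and resequence. T2A alone approaches homoplasmy in 3T3 cells but occasionally leaves off-targets raised, while adding the ribozyme keeps them minimal and usually gives over 80% editing.

I need a clean respiratory phenotype, so I will order both orientations now and plan the stable line around T2A plus the ribozyme.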